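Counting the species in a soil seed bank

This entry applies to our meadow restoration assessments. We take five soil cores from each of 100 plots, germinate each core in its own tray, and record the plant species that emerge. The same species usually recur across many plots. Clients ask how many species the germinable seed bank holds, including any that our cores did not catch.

1. Pilot a data-augmented occupancy model in JAGS with Beta(0.001, 1) inclusion. Summing inclusion indicators counts unseen species too.
2. Average [1 − ψ(1 − (1 − p)^5)]^100 over fitted occupancy ψ and detection p, because the fraction missed predicts the difficulty.
3. Near zero, anticipate richness R-hat above 1.5, even infinite, because indicators rarely flip. Extra iterations may not help, so vary initial indicators, examine richness traces, check hyperparameters separately, and record persistent sticking.
4. Above about 15–20%, distrust even converged totals, because sparse data mix better but give wide, often inflated estimates.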